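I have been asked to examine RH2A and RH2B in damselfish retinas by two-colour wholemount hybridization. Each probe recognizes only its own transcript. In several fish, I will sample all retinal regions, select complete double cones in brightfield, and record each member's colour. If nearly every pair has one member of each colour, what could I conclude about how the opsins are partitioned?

Cross-reaction between related opsins is the obvious worry, but these probes are specific.

I also notice that I am scoring exposed cells after aggressive processing, which can strip fragile material and make it seem naturally absent. Hybridized retinas can give low cone densities and distorted maps, probably for that reason. To mislead me, though, missing cells would have to enter my result as absences, as they do in a count per square millimetre. My unit is a complete pair. A lost cone is never scored, and its loss cannot give another pair two differently coloured members.

Assigning opsins to cone types is just what hybridization is good for, even where densities would need an unhybridized retina. I will run the plan as written. Given that result, I would conclude that double cones in these fish typically pair one RH2A member with one RH2B member.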